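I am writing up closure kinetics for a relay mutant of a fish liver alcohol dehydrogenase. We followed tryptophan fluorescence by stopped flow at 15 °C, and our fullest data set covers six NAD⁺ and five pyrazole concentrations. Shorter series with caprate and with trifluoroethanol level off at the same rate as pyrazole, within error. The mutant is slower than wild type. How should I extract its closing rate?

Most people would fit the pyrazole series and assign the slow transition to closure, and here that is right. The assignment fails when a relay mutation slows proton loss after the trapping ligand binds, creating a ceiling that more ligand cannot lift. Such a ceiling would vary with ligand chemistry. Yours is shared by three ligands, including caprate, which has no proton to lose.

Go ahead with the pyrazole data. Extrapolate to saturating NAD⁺ and pyrazole, fit the traces globally to separate closing from reopening, and state the usual assumption that the ligand binds after closure.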